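Substituting uracil for thymine is supposed to show whether a DNA-binding protein needs thymine's methyl group. Affinity can barely change even when that group matters, probably because the complex settles into a different shape that makes up the lost binding energy.

Counting phage plaques is likewise supposed to test the DNA-cutting enzyme of a CRISPR defence. In one such system, however, the targeting complex holds off M13 phage merely by binding, so inactive enzymes pass. Both tests remove one contribution while another apparently keeps the result going. We ask imaging users to consider this when making choices like the following.

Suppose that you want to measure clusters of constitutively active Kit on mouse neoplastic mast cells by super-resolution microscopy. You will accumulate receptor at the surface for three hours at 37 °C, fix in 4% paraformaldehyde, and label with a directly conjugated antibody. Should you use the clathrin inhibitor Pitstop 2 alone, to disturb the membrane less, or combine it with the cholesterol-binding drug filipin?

The gentler option removes just one contribution to uptake. Clathrin corresponds to the methyl group or the enzyme, and raft-dependent entry, probably, to whatever carries on without them. The resemblance is only in the logic, and an extra control won't suffice here, since you need uptake actually stopped. Kit's alternative route also appears to destroy it faster. You could record sparse, dim clusters and take a depleted remnant for the normal arrangement.

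Because clathrin blockade alone can lose mature Kit within three hours, we recommend the combination. Add 50 µM Pitstop 2 and 1 µg/mL fresh, light-protected filipin together, and keep both present throughout. Results are inconsistent across laboratories, so verify the effect with vehicle and single-drug samples. The filipin-only sample will also help reveal whether cholesterol disruption alters clustering. Before booking, confirm plasma membrane staining and blot a parallel lysate, resolving mature Kit at about 160 kDa from immature Kit at 145 kDa. The normalised mature band should be preserved relative to vehicle.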